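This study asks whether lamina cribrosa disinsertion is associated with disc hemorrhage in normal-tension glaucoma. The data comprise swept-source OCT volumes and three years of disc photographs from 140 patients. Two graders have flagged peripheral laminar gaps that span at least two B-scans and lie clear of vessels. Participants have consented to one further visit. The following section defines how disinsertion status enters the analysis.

All flags are provisional until tested with polarization-independent imaging. Scleral birefringence can darken an intact laminar border over several B-scans and en face, with no vessel present, thereby meeting our grading criteria.

We will establish whether our scanner records two orthogonal polarization channels, since a swept source does not guarantee this. Otherwise, flagged participants will return for dense scans on one that does. With reference powers equalized, the complex signals E1 and E2 will be combined as |E1 + E2|² to relocate the original gap. The identical slice will then be rendered as |E1|² + |E2|². Disinsertion is accepted only if the gap persists there, shadowing is excluded, and paired en face views agree. A gap that closes is classed as artifact.

Untested gaps will be described as "suggestive of a focal defect; birefringence artifact not excluded," with the device named, and tabulated apart from central holes. We will refit the hemorrhage model with increasing shares of them recoded as intact. Most gaps will probably hold up, but the artifact rate is too poorly known to justify a fixed correction.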